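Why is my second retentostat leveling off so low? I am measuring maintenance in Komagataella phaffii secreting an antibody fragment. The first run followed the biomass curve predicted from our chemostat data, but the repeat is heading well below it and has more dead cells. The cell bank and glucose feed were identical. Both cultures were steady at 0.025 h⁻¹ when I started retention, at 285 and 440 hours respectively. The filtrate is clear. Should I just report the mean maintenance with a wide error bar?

Report the runs separately, each with its chemostat duration. Multiplying dilution rate by hours gives about seven volume changes for the first and eleven for the second, and that difference is a leading suspect.

Steady readings do not show that two cultures will cope equally when glucose gets scarcer. In producing K. phaffii, staying roughly a week longer in such a slow chemostat can leave cells needing about twice the maintenance glucose, with poorer survival and yield. The delay adds too few generations for a plausible mutant takeover, but that does not make it harmless.

First, refit each biomass curve with qS = μ/YXS + mS + qP/YPS. The terms qS and qP are glucose uptake and product formation per viable biomass, μ is growth rate, mS is maintenance, and the Y terms are maximum biomass and product yields. Use viability measurements across the run to account for death, since dry weight includes retained dead cells.

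Next, check your prediction. Regress qS − qP/YPS on μ for this strain's slow chemostats, moving through three dilution rates at a time. Take the intercept, mS, and slope, 1/YXS, where they stabilize. If production and death are negligible, viable biomass tends toward D × CS/mS, with D the perfusion rate and CS the feed glucose concentration. Twice the maintenance means about half the plateau. Also assay the feed, calibrate the pump and plate the filtrate, since feed errors and leaks can cause shortfalls too.

For the repeat, give the chemostat phase a maximum length as well as a minimum. Confirm steady state and switch near 285 hours to match your first run. Choose the switch date first, count backward to inoculation, and start later if equipment will be busy.

This effect rests on limited evidence, and its cause and onset are unknown. Your two runs cannot prove it, so replicate both durations if you need to define an acceptable window.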